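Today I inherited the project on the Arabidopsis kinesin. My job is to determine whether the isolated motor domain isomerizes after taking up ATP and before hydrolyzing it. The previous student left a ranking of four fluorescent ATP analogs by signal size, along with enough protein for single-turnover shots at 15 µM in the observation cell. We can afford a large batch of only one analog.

I should buy the analog whose diphosphate has a Kd furthest below 15 µM, provided the triphosphate is cleaved and binds several times faster than the next step. The brightness ranking ignores what happens after cleavage, when escaping product gives up its enhancement.

With fast binding, the slow amplitude is roughly fD × ΔFD − fT × ΔFT, where f is the fraction bound, ΔF is the enhancement, D is the product complex and T is the initial triphosphate complex. Even a doubled enhancement gives me nothing if occupancy halves.

So I will first get a little of each diphosphate, plot its observed binding rate against concentration, and divide intercept by slope for Kd. An unlabeled ADP chase will check the intercept. Retention is about 15/(15 + Kd), with Kd in µM. I will run the winner at 3 µM or less.

An isomerization that limits hydrolysis will have the same rate as hydrolysis. To order them, I will see whether the phase survives with the corresponding labeled ATPγS, over a period in which I have confirmed that it stays intact.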